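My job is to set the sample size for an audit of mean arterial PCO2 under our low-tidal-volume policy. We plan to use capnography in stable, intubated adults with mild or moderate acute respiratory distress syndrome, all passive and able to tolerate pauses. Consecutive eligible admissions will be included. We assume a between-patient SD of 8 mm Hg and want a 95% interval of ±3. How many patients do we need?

Selective recruitment would be the first objection, but consecutive enrolment meets it. My concern is that I'd be averaging a proxy collected before its source has had time to even out. Such samples tend to miss in one direction, by amounts that depend on the source, and replication merely tightens the interval around the wrong number.

Here the lung's slow units probably contribute too little to each breath. Ordinary end-tidal values would run about 11 mm Hg low, and worse in hypercapnia, making our policy look more benign than it is.

I shouldn't write that gap off as fixed dead space. A 10-second end-inspiratory hold followed by a 4-second expiration removes it on average in these patients, leaving the first exhalation 1–2 mm Hg above arterial, with an error SD near 3.3. I'll specify one such reading each, since immediate repeats may affect one another. Assuming independent errors, the combined SD is about 8.7, which calls for roughly 35 patients. I'll report the expected overshoot and, because the evidence is thin, check it against pre-hold blood gases wherever available.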